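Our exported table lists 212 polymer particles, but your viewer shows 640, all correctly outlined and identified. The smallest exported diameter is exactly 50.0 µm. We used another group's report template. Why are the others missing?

The template is almost certainly applying a 50 µm minimum size to the export. A smallest value of exactly 50.0 µm suggests a cutoff, and the other group may have set one to match their sieve or reporting limit. Since all 640 particles are outlined and identified in the viewer, the other 428 should still be in your data, and you won't need to measure again.

To confirm, sort the viewer's particle list by diameter and count those at or above 50 µm. If you get 212, that is the whole explanation. Save a copy of the template, look for a minimum size or particle filter setting, lower or remove it, and export again. Check the size classes too, because a lowest bin starting at 50 µm can exclude particles even with the filter off.

If the numbers still don't agree, check these in order:

- The template may use a different size definition. A long, thin particle can exceed 50 µm in maximum Feret diameter but fall below it in area-equivalent diameter, so compare the same measure in both places.
- It may also require a higher spectral match score or include only certain polymers. Look at a few large missing particles to see whether they share a low score or a material.
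- It may export only a selected region or the currently selected rows, in which case the missing particles will cluster on the map or in the list.

If the template is locked, export the full particle list with a default template and bin it in a spreadsheet.

For the final report, set the cutoff to the smallest size your own method reliably recovers and identifies, state it with the size definition, and apply it to your blanks too. Keeping a separate subtotal for 50 µm and above lets you compare with the other group. Re-export any earlier reports made with this template, and check that it hasn't also carried over their sample volume or scaling factor.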